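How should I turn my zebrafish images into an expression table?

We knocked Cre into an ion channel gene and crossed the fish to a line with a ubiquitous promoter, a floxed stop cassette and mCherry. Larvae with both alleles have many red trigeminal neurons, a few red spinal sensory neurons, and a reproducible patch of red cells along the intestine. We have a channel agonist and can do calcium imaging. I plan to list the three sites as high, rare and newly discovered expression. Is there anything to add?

Image siblings that carry the reporter without Cre before filling in any row. The reporter has its own promoter, and activity without recombinase can be reproducible, look cell-specific and stain with an antibody. In mice, the Flp reporter Ai65F can label tracheal, bladder and gut vessels by itself, making such labeling probable background. That evidence is limited and does not predict your line's pattern, so you need your own controls.

1. Examine every organ you will list, matching reporter copy number, staining and exposure. A clean head does not clear the intestine.

2. Compare genotypes one cell type at a time, since neurons may depend on Cre while their neighbors do not.

3. Leave shared labeling out of the table and explain why. Expression there would need independent evidence, such as in situ hybridization. If control intestines are clean, investigate your patch as Cre-dependent.

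4. Consider earlier developmental expression only for Cre-dependent label. Red cells without current transcript could reflect either history or leak.

5. Test agonist responses in red and unlabeled cells in each tissue, or use single-cell transcripts. Predictive value is the number of red responders divided by all red cells tested. Sensitivity is the number of red responders divided by all responders. A cross can report well in one tissue yet miss most expressing cells in another, even when nearly every red cell responds. You cannot call spinal expression rare while sensitivity there is low or unknown.

6. Where labeling is sparse, confirm any results from cultured cells in intact tissue, and try a second reporter. Similarly sparse labeling points to the driver, perhaps because weakly expressing cells make too little Cre. A homozygous driver might help, but that remedy is unproven.

Give priority to the intestinal controls and the unlabeled spinal neurons, because they could overturn two of your three entries.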